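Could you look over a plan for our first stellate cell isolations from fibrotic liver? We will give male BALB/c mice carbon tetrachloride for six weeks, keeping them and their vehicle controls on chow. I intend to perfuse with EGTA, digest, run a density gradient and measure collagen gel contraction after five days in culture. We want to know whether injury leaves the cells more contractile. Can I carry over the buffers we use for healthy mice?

Possibly, but run a pilot first. In mice on the choline-deficient, high-fat diet CDAHFD, antibiotic-free stellate preparations consistently contain bacteria despite precautions that keep chow preparations clean. That is known from one facility, its source is unsettled, and it may not extend to carbon tetrachloride.

Isolate without antibiotics from several treated and control mice, using filtered enzymes and a sterilized line. Before perfusion, aseptically tie off and remove a small lobe. Plate its homogenate, enzyme buffer from the tubing outlet and a saline handling blank on blood agar. Watch the final cells microscopically through a week of antibiotic-free culture.

Repeat if the blank grows, and resterilize before repeating if the buffer grows. Liver growth well above controls calls for antibiotics, as does contamination of the cells alone. In that case, add penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) to every buffer after EGTA. Treat both groups and inspect daily, since sterility is not assured. If all plates and cells stay clean, keep your present buffers.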